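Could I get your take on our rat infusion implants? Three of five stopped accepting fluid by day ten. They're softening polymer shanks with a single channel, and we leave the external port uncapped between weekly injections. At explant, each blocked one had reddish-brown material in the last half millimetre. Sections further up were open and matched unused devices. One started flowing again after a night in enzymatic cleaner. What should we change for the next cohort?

Cap the ports and flush more often. The blockages look like clot, perhaps with tissue ingrowth, and an open port lets blood move back into the tip.

- Prime with sterile saline or artificial CSF, and fit a sealed septum before insertion.
- Insert slowly, avoiding surface vessels, with slight positive pressure.
- Flush every two or three days with just over the dead volume, at about 0.1 µL/min if in brain. Wait five minutes before disconnecting.
- Log infusion pressure to catch narrowing early, and never force a blockage.

Section a remaining plug for H&E. Fibrin and red cells point to backflow or insertion bleeding, while organised tissue calls for side outlets. If blockages persist, try continuous flow from an osmotic pump.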